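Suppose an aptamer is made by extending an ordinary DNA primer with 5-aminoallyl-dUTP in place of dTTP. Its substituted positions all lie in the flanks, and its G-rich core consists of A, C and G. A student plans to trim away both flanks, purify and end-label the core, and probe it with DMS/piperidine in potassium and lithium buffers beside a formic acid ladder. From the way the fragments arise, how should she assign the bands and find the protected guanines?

The trimming removes every aminoallyl-dU, so the strand being probed is ordinary DNA. The reading follows from that composition.

A visible band is a fragment running from the label to a break. Its length therefore identifies a position, and the bands in a lane list the residues at which that treatment cuts.

Formic acid removes purines, and piperidine breaks the backbone at the resulting sites. The ladder thus lists A and G. DMS methylates accessible guanines at N7, making them sensitive to piperidine, so its lanes list mainly G. In a G-quartet, N7 is hydrogen bonded and reacts less, which weakens the band.

Enzymatically made aptamer DNA that retains aminoallyl-dU is also cleaved at those residues in both reactions. The full-length parent would consequently need them included in its assignments. The core has no such residues to contribute bands.

She should make the ladder from the core, number its bands as A and G from the labelled end, and call protection at guanines that are weaker in potassium than in lithium.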